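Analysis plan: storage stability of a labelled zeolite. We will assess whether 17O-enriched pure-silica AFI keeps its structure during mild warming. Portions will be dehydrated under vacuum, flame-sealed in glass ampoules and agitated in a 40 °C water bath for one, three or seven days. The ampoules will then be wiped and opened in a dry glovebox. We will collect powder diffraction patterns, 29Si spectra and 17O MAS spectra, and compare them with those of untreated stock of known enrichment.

The usual approach is to check the structure and carry the starting enrichment forward, and its flaw appears when the powder touches liquid water. Pure-silica zeolites can then exchange a substantial share of their oxygen within days, with little change in diffraction or 29Si spectra. Here the dehydrated powder is sealed in glass, and the bath supplies only heat. No water reaches the framework, so the usual approach is appropriate.

We will assign the stock enrichment to every portion and apply no exchange correction. All 17O spectra will use the same scan count, short flip angle and adequate recycle delay, with intensities normalised to sample mass.

Structural stability will be judged from diffraction peak positions and widths, any amorphous background, and 29Si line widths and silanol intensity. The 17O line shapes will provide a further comparison of local environments. Repeat packings of untreated stock will define ordinary measurement scatter.

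If all portions fall within that scatter, we will report the material as stable for seven days at 40 °C when sealed and dry. That conclusion will cover those storage conditions only.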